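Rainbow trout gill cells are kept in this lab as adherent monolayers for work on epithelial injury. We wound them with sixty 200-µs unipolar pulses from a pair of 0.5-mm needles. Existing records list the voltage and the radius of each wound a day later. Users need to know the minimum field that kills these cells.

Pulses this long can blanket a thin cathode with field-distorting bubbles.

1. Widen the cathode to about 1.2 mm to limit bubbling.
2. Stain with propidium at 2–4 hours, because later detachment and regrowth can shrink wounds and inflate thresholds.
3. Measure from the thin anode's center to the border, perpendicular to the line between needles, because cathode-side cells may peel.
4. Multiply the simulated field per volt there by your voltage to obtain the threshold.
5. Check for gas and compare staining times yourself, since experience elsewhere is mixed.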